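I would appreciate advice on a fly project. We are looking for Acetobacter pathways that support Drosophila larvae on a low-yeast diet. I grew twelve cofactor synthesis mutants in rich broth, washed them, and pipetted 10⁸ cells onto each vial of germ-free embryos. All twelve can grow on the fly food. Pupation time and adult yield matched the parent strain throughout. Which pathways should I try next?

Those 10⁸ cells per vial were built in rich broth, and your larvae can eat them. They may have delivered the very cofactors you meant to remove, so retest all twelve mutants before changing pathways.

First titrate the parent from about 10³ to 10⁸ cells per vial, alongside germ-free vials. Use the smallest inoculum that reliably supports development, so that nearly all bacterial biomass is made on fly food. The case for doing this comes from limited mosquito work, where the mechanism is unproven, and its default of 10³ CFU/mL does not translate directly to solid food.

Give every washed mutant that small dose, verified by plating, on equal food portions. Run your original dose alongside to test rescue. Score adult yield and timing, and count CFU in food over time and in washed larvae.

A mutant that is abundant but supports larvae poorly is a metabolic candidate, so complement it. If both counts and development are poor, try intermediate doses before interpreting it.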